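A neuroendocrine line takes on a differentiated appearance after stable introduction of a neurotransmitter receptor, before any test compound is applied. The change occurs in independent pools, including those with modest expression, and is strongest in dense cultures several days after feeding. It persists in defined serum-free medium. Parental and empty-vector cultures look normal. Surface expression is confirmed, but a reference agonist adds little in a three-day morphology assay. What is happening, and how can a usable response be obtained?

The cells are most likely releasing the receptor's own agonist, so introducing the receptor has closed an autocrine loop. Neuroendocrine lines can secrete catecholamines, acetylcholine, serotonin or ATP, which breaks down to adenosine. Accumulation explains the dependence on density and time since feeding, and an already stimulated receptor leaves the reference agonist little to add. Constitutive activity is the runner-up, but should track expression more than medium age. Also check the medium recipe if the receptor recognizes glutamate or glycine.

To distinguish these, put conditioned medium from dense parental cultures onto sparse, washed receptor cells, with and without a selective antagonist. Compare it with fresh medium and simple buffer, using a rapid readout such as cAMP, calcium or phospho-ERK. Blockable activity specific to conditioned medium indicates a secreted agonist, while activity in fresh medium implicates an ingredient. Signaling that persists in buffer and falls with an inverse agonist, but not a neutral antagonist, suggests constitutive activity.

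For a usable response, block the receptor during growth, then deplete the ligand during the assay, because washout alone lets self-stimulation resume. Rederive the pools with a reversible antagonist present from transduction onward, starting at 10 to 100 times its Ki, since differentiated cells may not revert. Bank early, because continued signaling can select for poor responders. Plate at about 20% confluence in antagonist, wash it out thoroughly the next day, and replace medium and compounds daily. Include vehicle wells, wells kept in antagonist, and a receptor-independent differentiation control, such as NGF for PC12.

For D1 in PC12-derived cells, start with 10 µM haloperidol for growth and plating. After washout, keep 10 µM reserpine in both vehicle and agonist wells to deplete dopamine by blocking vesicular uptake. Other receptor and host pairs may differ, so first check that an antagonist lowers the baseline. Other depletion options are about 1 U/mL adenosine deaminase for adenosine, alpha-methyl-p-tyrosine for catecholamines, p-chlorophenylalanine for serotonin, or acetylcholinesterase for acetylcholine. Synthesis inhibitors need a few days to deplete stores, and enzymes require a resistant agonist, such as NECA or carbachol. Confirm that your reference agonist restores differentiation under depletion, so you know the low baseline isn't simply toxicity.

Should that fail, or the activity prove constitutive, use inducible expression at the lowest effective level. If morphology isn't essential, a short signaling assay in washed cells, or a host that doesn't make the transmitter, is simpler.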